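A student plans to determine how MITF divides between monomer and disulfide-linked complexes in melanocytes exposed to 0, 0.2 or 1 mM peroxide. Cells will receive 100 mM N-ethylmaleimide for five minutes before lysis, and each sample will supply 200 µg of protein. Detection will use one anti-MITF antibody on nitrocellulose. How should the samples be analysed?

The familiar worry is that disulfides will form during lysis, but the N-ethylmaleimide already guards against this by capping free thiols.

Less obvious is that the treatment chemically alters the very molecule the detector must grip. Binding reports available sites, so whichever sample has the most obstructed sites seems to hold the least material. Protein purifiers meet a comparable difficulty when certain soluble, histidine-tagged fusions slip through a nickel column, possibly because the tag is out of reach.

Here the gripping is done by the antibody, and oxidation probably obscures its site on the monomer. Reading monomer loss as complex formation would inflate the complexes, especially at whichever dose conceals most. Ratios within the lane would be biased too.

Indeed, MITF's monomer band can nearly disappear while most of the protein still migrates there. Restoring it by adding DTT to the lysate decides nothing, since that also dismantles complexes. The student should let size be recorded first, using a diagonal gel. Run non-reducing lanes slowly, with ladder mixed into the samples to mark the diagonal. Excise them and reduce at 65 °C for 15 minutes, starting with 500 mM DTT and checking that recovery plateaus. Lay each across a second gel, run under reducing conditions, and blot. With D as the monomer spot on the diagonal and C as the other spots at that height, report C/(C + D) as the approximate complex fraction.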